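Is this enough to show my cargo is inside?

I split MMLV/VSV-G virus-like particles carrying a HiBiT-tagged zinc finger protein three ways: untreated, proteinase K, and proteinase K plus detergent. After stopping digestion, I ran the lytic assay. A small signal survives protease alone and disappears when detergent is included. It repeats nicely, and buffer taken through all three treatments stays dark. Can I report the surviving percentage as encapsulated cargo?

Every particle-containing tube in your experiment also contains the tag, so you have not yet shown that the surviving light comes from HiBiT. Untagged MMLV/VSV-G particles can give signal in the lytic assay. If internal proteins contribute, that signal would survive protease and vanish once detergent lets protease in, just like enclosed cargo. Weak LgBiT complementation by Gag-Pol or VSV-G peptides is a suggested cause, though it remains unproven. Buffer cannot test for this background, and neither can untransfected medium.

Here is how I would repeat it.

1. Alongside the tagged particles, make roughly three separate preparations containing your zinc finger protein without HiBiT, using the same concentration procedure.
2. Run a p30 ELISA before digestion to establish each input.
3. Take every preparation through all three treatments. Stop the protease thoroughly, since it could also digest LgBiT.
4. Read everything at full strength, 1:10 and 1:100 on a shared plate with buffer and standards.
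5. Remove the buffer value and, for each treatment, compute S = T − U × (Pt/Pu) in the linear range. T and U are tagged and untagged readings from that same treatment, and Pt and Pu are their p30 inputs.
6. Count S as real only when it is greater than three standard deviations across the equivalently treated untagged preparations at that input.

If both the untreated and protease-only samples pass, convert their corrected signals to amounts and divide protected by total. Check that detergent plus protease removes the specific signal. If the protease-only sample fails, say that protected cargo was undetected above particle background.

Background can repeat nicely and dilute linearly too, so verify a marginal result by blotting for the cargo. A margin of around a hundredfold over untagged particles would make the correction minor. Finally, do not borrow a blank from live LgBiT reporter cells, where untagged particles can read near baseline despite giving lytic signal.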